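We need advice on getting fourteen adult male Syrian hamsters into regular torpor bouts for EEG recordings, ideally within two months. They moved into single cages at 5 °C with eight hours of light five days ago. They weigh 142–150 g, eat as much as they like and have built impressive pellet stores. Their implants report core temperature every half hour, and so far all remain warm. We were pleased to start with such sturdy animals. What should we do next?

Your animals are all above 140 g, where hamsters often hibernate poorly. Their ample food also removes a strong trigger, so onset could take three months.

Get approval covering restriction in the cold, including weight-loss and bout-length thresholds for rewarming and refeeding, and confirm that underfeeding will not confound your EEG question. Then remove the stores, keeping nests and water, and offer about 8–10 g daily, adjusted individually, until they reach 115–135 g. Complete at least three weeks of cold, extending this if weights require it. Shorter acclimation can yield torpor without lasting cycles.

Next, clear any new hoards and feed 10 g for one day, 5 g the next, then 3 g daily. Torpor should begin about ten days after the step-down starts. That estimate has only one laboratory behind it, and chow and seeds differ in energy, so test one food on a few animals, following weight, onset and arousals.

Count only deep bouts ending in spontaneous rewarming. Watch torpid animals for five minutes every day, and treat undetectable breathing as a veterinary emergency.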